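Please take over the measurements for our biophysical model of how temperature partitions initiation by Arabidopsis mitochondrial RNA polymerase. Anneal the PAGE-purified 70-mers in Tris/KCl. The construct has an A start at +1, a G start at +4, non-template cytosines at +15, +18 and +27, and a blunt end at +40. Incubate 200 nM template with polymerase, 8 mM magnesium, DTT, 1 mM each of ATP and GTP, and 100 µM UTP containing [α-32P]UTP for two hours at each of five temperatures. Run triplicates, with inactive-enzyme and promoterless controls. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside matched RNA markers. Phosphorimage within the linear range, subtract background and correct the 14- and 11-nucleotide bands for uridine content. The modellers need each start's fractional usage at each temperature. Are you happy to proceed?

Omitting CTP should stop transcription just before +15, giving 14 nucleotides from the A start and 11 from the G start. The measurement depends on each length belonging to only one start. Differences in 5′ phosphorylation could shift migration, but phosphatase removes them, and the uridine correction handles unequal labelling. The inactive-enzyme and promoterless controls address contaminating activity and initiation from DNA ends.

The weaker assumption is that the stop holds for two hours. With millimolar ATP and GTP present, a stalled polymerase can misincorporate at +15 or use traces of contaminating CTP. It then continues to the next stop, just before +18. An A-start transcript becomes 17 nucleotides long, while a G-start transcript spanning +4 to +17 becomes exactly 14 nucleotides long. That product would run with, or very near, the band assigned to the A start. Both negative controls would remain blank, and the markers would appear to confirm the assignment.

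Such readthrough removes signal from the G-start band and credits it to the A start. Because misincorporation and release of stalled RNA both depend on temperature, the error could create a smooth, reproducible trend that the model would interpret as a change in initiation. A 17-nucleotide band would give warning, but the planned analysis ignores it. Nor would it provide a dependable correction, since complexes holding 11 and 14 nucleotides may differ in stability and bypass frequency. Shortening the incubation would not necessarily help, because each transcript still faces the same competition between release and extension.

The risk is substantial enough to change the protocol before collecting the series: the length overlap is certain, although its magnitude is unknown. What would make each length belong to one start? Assigning by length feels safe because a sharp band at the predicted position looks like proof of a clean stop. Yet escaped polymerase also stops sharply, at the next cytosine. Here the starts and the first two stops are both three bases apart, so any leak inflates apparent +1 usage. The remedy is to break that spacing.

Reorder the oligonucleotides with the non-template C at +18 changed to A and its partner changed to T. The A start then gives 14, 26 and 40 nucleotides, and the G start gives 11, 23 and 37. Correct each band for its own uridine content, sum each start's products, and calculate usage from those totals at every temperature.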